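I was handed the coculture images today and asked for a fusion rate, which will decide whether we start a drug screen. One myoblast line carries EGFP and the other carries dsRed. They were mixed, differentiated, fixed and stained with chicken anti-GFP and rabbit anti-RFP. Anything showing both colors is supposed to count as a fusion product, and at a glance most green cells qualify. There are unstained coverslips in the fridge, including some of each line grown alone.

First I must stain the EGFP line alone with the entire cocktail and image it at the coculture settings. Those cells have no dsRed, so any red in them is false. Some rabbit anti-RFP antibodies pick up EGFP, and ours could be turning unfused green cells into apparent hybrids. I know of only a qualitative report on one antibody, so I shouldn't presume either way.

Could red-only cells in the mixture spare me the work? No, unfused dsRed cells would look like that with either a good or a cross-reacting antibody. Nor can I just assign everything green to the EGFP line. That works when each cell can hold only one reporter, and fusion puts both together.

If the control is red, I'll leave out anti-RFP to see whether it is responsible. If so, I'll validate a replacement on both lines, or use native dsRed on spare coverslips and accept losing dim hybrids. I'll calculate a rate for the screen once even bright EGFP-only cells score negative and dsRed cells remain visible.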